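Four hours after stimulation, the activation marker CD69 can distinguish a sensitive T cell receptor from a poor one. Overnight, the stronger response plateaus and the weaker draws level, so the two receptors look alike.

I've also been reading about pyomelanin, a brown bacterial pigment. Its precursor can be plentiful as colour appears but scarce once the culture is dark, probably because it oxidises, so late sampling suggests the wrong pathway. In both cases the informative difference expires before the experiment does.

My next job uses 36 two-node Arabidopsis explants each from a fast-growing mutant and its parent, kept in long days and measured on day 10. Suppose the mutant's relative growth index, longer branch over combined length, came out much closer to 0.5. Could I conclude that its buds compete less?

Day 10 is my overnight plate, or my dark culture. A dominant branch can plateau as CD69 does, and the imbalance then fades like the precursor as the second bud grows out. This happens in some Arabidopsis genotypes even within ten days, so I might mistake strong but temporary inhibition for weak inhibition.

The low index would be ambiguous without evidence that both branches grew at once. I'll take daily lengths and draw each explant's path, top bud against bottom. Mostly diagonal paths would support weaker competition. For paths that bend sharply away from an axis, I'll check whether the second bud started as the first slowed, and report those separately as sequential growth.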